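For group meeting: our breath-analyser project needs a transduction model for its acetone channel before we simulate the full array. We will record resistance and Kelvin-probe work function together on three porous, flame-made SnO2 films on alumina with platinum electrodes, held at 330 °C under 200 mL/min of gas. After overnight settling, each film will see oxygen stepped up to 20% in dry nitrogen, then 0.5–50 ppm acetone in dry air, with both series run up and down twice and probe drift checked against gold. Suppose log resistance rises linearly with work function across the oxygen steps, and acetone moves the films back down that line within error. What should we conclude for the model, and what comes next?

A shared line is what we would expect if oxygen and acetone both change resistance by moving the same barrier between grains. Work function also includes surface dipoles, though, and acetone does more than consume adsorbed oxygen. It produces water and can leave hydroxyls or acetate behind. If those contributed an appreciable dipole, work function would shift without the matching resistance change, pulling the acetone points off the oxygen line. They stay on it, so any such contribution is probably within our error.

The platinum electrodes can also burn acetone, and the porous oxide consumes it on the way in, so the outer surface seen by the probe might meet more gas than the conducting region below. That too should separate the two series, and an accidental cancellation across a hundredfold concentration range on three films seems unlikely. Nitrogen, besides diluting oxygen, could let the hot oxide lose lattice oxygen and change its doping, but we would expect curvature or hysteresis in the repeated sweeps. The probe tip could itself respond to gas, yet it would have to mimic the same relation for both gases, and ordinary drift is covered by the gold check.

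None of these gives us good reason to distrust the simple reading. At 330 °C, ideal barrier control gives about one decade of resistance per 120 meV, so our fitted slope will show how closely the films approach that limit. The line does not identify the oxygen species or the reaction pathway, which the transduction model does not need. It also says little about breath, whose water content dwarfs anything produced by 50 ppm acetone.

We should adopt a single surface-barrier model for dry gas, with resistance exponential in band bending and the slope taken from our data, and proceed to the array simulation. Before treating its output as a prediction for breath, we will repeat the acetone series at the humidity the sensor will actually receive.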